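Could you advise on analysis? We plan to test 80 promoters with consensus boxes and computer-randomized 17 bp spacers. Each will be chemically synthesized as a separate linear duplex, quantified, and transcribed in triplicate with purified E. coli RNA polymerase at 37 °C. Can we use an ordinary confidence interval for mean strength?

That depends on whether anything selectively removes sequences between design and measurement, since no interval accounts for members that were silently excluded. Short-read assemblies of GC-rich genomes, for instance, can omit entire gene clusters, possibly through library bias.

With promoters like yours, the danger is cloning. Most variants can fail to yield colonies even when translation is weak, leaving a lowered ceiling and a surplus of dampening motifs, detectable against low-activity and promoterless libraries. But that selection needs a living host, and your templates never enter one. Every design gets its own reaction.

Go ahead as usual. Average each triplicate, treat the 80 promoters as your independent observations, and calculate the standard interval for mean strength under your assay conditions.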